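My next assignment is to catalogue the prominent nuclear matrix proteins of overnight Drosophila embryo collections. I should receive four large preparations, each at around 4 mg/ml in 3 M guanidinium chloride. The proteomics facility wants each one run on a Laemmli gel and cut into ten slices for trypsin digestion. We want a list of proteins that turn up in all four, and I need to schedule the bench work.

The guanidinium stands out, because it precipitates dodecyl sulfate and will leave an aggregate in my wells. That would normally send me off to precipitate the protein. Yet rich fly matrix extracts at this molarity give reproducible in-gel proteomics when loaded as they are, so I can save that time.

I will confirm that all four are near 3 M, as mismatched salt can warp lanes. Then I will boil 100 μl of each with 25 μl of 5× Laemmli buffer and load equal amounts. The supply stays at 80 V until the aggregate is there and the blue front has moved into the stacker. At that point I switch off, rinse out the wells, put fresh buffer in the gel compartment, and resume. Staining and slicing follow as normal.

Some protein may wash away with the aggregate, and I cannot say how much. I will therefore report what we identify without treating the list as complete or quantitative. I am scheduling the gel for the day the extracts arrive, with no cleanup.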